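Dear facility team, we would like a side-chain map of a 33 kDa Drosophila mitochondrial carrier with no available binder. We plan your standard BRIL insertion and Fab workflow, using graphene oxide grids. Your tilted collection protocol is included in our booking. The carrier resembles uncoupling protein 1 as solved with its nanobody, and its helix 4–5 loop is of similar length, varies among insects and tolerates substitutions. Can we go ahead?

Thank you for the details. Preferred orientation is what most users would query with those grids, but your booking already provides for tilting.

We would pause over the use of a fused proxy to track a protein too small to track directly. Any freedom between proxy and protein turns into lost detail when particles are averaged. With BRIL, that freedom probably lies in the connecting helices, however carefully they are designed. You might receive excellent Fab density and little that you could build in the carrier.

Please consider making a chimera first. Put the nanobody-binding loop of uncoupling protein 1, about 20 residues, in place of your helix 4–5 segment, without linkers and in the same register. Alter nearby residues to reproduce the donor's support for the loop. The nanobody will need Fab-contacting framework residues from TC-Nb4, after which NabFab and the anti-Fab elbow nanobody supply the bulk.

This approach can reveal side chains that a BRIL fusion misses, but it is established for only one carrier, and a fly protein would be a new test. Send us expression and activity comparisons with wild type, plus a trace showing all four components coeluting. We will then run a short pilot and assess the carrier's helices before the full collection.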